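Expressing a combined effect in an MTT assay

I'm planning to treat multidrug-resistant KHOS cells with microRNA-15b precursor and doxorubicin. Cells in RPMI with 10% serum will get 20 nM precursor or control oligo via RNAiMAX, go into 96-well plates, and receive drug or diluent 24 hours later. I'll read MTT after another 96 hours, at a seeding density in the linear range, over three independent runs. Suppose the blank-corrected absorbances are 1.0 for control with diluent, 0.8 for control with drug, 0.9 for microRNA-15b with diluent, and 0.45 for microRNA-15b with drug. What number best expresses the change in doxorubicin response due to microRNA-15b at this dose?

The MTT assay was developed on cultured mammalian cells and relies on dye entering them and being reduced in proportion to viable cell number. Adherent KHOS cells in the linear range broadly meet those requirements, although a multidrug-resistant line raises the question of whether efflux pumps, or their alteration by the microRNA, change formazan yield per cell.

Any steady difference of that kind cancels when each drug-treated group is divided by its own diluent control. To explain the result away, yield per cell would have to fall by a further 37.5% only in the combination, and nothing here suggests that. Doxorubicin's colour is also a minor concern, since it absorbs weakly near 570 nm at usual culture doses.

With control oligo, the drug leaves 0.8/1.0, or 80%, of the signal. With microRNA-15b, it leaves 0.45/0.9, or 50%. Independent effects would have given an absorbance of 0.8 × 0.9 = 0.72, against the observed 0.45.

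The best single number is the ratio of surviving fractions, 0.50/0.80 = 0.625. Relative viability under doxorubicin is thus 37.5% lower after allowing for the microRNA's own effect, with drug inhibition rising from 20% to 50%. This describes sensitisation at this dose and is not a fold change in IC50.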